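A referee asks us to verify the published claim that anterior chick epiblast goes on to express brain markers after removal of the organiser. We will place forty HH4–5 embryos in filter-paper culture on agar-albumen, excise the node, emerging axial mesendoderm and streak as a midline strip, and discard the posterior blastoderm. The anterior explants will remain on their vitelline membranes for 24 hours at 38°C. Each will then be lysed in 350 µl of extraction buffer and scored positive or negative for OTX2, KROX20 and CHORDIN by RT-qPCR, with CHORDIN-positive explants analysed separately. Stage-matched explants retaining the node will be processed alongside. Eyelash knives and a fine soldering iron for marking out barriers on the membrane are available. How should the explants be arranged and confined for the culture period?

The assay detects transcripts in a lysate of the whole explant, so the arrangement matters only if it changes which cells are present, what signals they receive or whether they survive.

The strongest reason for a barrier would be to stop posterior tissue from rejoining the explant and supplying organiser signals or marker RNA. Here the posterior blastoderm is discarded, leaving nothing to rejoin. Neighbouring explants could fuse or exchange signals, particularly with node-bearing controls, but filter-paper culture already gives each embryo its own membrane. Residual or regenerated organiser would arise within the explant, where no barrier could exclude it, and the CHORDIN assay addresses that possibility as far as an endpoint measurement can.

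Unconfined tissue may spread, widen the cut or become distorted. That would hamper the interpretation of a spatial staining pattern, but shape is lost on lysis and is not being scored. Spreading extraembryonic tissue could dilute the markers somewhat, although this is unlikely to turn a positive RT-qPCR call negative, and the node-bearing controls will show whether culture and detection work. Searing the membrane, meanwhile, would add handling and risk heat injury or leaks, which could themselves cause negative results.

One source of a misleading positive remains regardless of layout. OTX2 is already expressed in anterior epiblast and underlying tissue at HH4–5, so its presence after culture could reflect persistence. KROX20 normally appears later and is the better evidence of progression towards brain identity.

The explants should therefore be cultured unconfined, one per dish, ventral side up on their own vitelline membranes in a humidified chamber, with controls treated identically and no barriers made. Confidence that this suits the assay is high. The only worthwhile addition is to lyse a few explants immediately after surgery, giving a starting level against which the 24-hour signals can be judged.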